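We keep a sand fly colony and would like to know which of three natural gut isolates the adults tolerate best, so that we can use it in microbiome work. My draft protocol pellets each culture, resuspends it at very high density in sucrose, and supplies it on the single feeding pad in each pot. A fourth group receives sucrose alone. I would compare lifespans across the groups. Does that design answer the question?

It could make a tolerable isolate look harmful, because only your controls have a clean drink. In mosquitoes, having nothing but dense bacterial sugar shortens life unevenly, and a mild strain can be penalized by a week or so more than an aggressive one. That evidence is limited and does not establish the effect in sand flies, so build in a check.

Split one cohort so that all four treatments have pots with and without a separate pad of sterile water. Keep the pads apart, refresh the water daily, and change all sugar pads together. Do not add clean sugar to exposed pots, since flies could then skip the bacteria entirely.

Using spare pots, measure gut loads of each isolate after one or two days and again later. For each treatment, calculate median lifespan with water minus median lifespan without it, and test the isolate-by-water interaction, allowing for pot.

Longer life at similar loads suggests water stress. Longer life at lower loads could reflect reduced intake or clearance. Judge tolerance from watered pots with confirmed colonization, and present the other pots separately.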